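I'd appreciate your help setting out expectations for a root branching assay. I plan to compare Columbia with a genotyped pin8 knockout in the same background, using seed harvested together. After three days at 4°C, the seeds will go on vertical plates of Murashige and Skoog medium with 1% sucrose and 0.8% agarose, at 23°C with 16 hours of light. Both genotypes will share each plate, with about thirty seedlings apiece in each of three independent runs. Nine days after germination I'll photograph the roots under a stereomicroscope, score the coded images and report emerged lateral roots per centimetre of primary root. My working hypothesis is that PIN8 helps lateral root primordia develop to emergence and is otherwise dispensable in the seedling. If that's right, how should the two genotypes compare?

A counted lateral root begins as pericycle founder cells, becomes a primordium, crosses the overlying tissues and finally grows far enough to appear in a photograph. Under the hypothesis, the knockout starts primordia normally, but more of them stall or progress slowly. These remain inside the parent root and are left out of the count, which is exactly the loss the assay should detect. A few newly emerged roots will be hidden behind the primary root, but this small loss should affect both genotypes similarly.

The count is then divided by primary root length, which could distort the comparison. For example, a 30% fall in number would be hidden by roots that were 30% shorter, while an unchanged number would need roots about 43% longer to mimic that fall in density. Such changes would be obvious growth phenotypes, contrary to the premise that PIN8 is otherwise dispensable. Matched seed, stratification and shared plates leave little reason for a large incidental difference, and the lengths are measured anyway, so one would not pass unnoticed.

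If the hypothesis is right, pin8 seedlings should have fewer emerged lateral roots per centimetre than Columbia, with fewer per seedling and essentially unchanged primary root length and general appearance. The hypothesis does not fix the size of the reduction, although a partial decrease is more plausible than complete loss. Report count and length alongside density. Assigning the decrease specifically to primordium development would then take cleared roots, which should show more unemerged primordia and a similar total density of initiation events.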